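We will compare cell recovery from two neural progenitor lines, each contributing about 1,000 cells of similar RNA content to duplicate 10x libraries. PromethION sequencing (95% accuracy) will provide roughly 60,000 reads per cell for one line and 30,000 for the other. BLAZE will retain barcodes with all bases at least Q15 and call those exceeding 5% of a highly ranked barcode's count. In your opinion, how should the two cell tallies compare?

Let's draw two barcode rank curves on a log scale. Each has a plateau of about 1,000 cells, a cliff, and a long tail of empty droplets and erroneous barcodes. Halving the depth slides the whole curve down by a factor of two. Because our cutoff is 5% of a highly ranked barcode in the same library, it slides down equally.

We should still check that this cancellation survives sampling noise, since the shallower run might lose real cells. Suppose, roughly, that only half the reads yield a barcode passing Q15. Typical cells then have 30,000 or 15,000 counts. If the reference barcode is about twice as abundant as a typical cell, our cutoffs are around 3,000 and 1,500. Counting noise at those cutoffs is only 2–3%, so only barcodes already on the boundary could change sides. We would need far shallower sequencing for this to matter. Similar RNA content also gives us no reason to expect one line to have many more cells near that boundary.

Could the deeper run admit false cells instead? It will contain more distinct erroneous barcodes, but each remains the same small fraction of its parent. The 95% accuracy describes reads before filtering, and the retained barcodes are much cleaner, with their remaining errors spread over many sequences. Doubling depth doubles those counts and the cutoff together. Ambient RNA scales the same way, and a run with somewhat poorer Q15 retention loses counts from cells and reference alike.

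So we expect similar tallies, close to 1,000 cells for each line wherever that many were captured, with differences of perhaps a few percent from calling. The twofold depth difference will affect the genes and molecules detected per cell, but needs no correction for counting cells. A large, consistent gap would point to cell loading, viability or capture.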